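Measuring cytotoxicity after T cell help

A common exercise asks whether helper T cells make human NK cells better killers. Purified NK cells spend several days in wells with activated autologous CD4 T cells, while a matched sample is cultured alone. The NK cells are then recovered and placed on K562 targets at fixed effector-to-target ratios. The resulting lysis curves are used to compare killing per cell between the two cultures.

The comparison is fair only if the recovered effectors represent the whole NK population. Contact with activated T cells can leave CD3 on up to roughly two-fifths of NK cells, along with weak CD4 staining. A CD3-negative sort therefore probably removes helped cells selectively, and magnetic CD3 depletion may do likewise.

Recover effectors by positive identification instead.

1. Load the NK cells for both cultures with a tracking dye before mixing.
2. At harvest, separate conjugates with EDTA and pipetting, and gate tightly on live singlets.
3. Select dye-positive cells, including divided ones, and confirm CD56 with NKp46 or CD16.
4. Examine CD3 and CD4 last. Retain negative and dim cells, and reject those matching the brightness of T cells in that well.

As a starting standard, aim for at least 95–98% NK cells by label or markers, with under about 0.5% T cells or conjugates. Dim CD3 alone is not an impurity. Evidence for transfer is limited and its effect on killing is uncertain, so assay the CD3-dim and CD3-negative fractions separately in a pilot.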